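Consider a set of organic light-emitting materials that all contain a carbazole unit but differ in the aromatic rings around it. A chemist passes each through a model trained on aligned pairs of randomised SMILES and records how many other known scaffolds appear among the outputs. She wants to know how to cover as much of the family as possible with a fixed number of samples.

Alignment makes source and target strings similar, often giving them identical openings. A left-to-right decoder therefore probably learns to copy first and diverge later. Recovering a family member requires an intact carbazole, so P(recovery) = P(core kept) × P(right outer rings, given core kept). Writing carbazole first should favour both factors, whereas canonical or arbitrary ordering need favour neither. Hence she should shuffle atom orders and submit the string that opens with carbazole and completes it soonest. This argument is not proof, so she should compare retention and recall with canonical inputs on a subset.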